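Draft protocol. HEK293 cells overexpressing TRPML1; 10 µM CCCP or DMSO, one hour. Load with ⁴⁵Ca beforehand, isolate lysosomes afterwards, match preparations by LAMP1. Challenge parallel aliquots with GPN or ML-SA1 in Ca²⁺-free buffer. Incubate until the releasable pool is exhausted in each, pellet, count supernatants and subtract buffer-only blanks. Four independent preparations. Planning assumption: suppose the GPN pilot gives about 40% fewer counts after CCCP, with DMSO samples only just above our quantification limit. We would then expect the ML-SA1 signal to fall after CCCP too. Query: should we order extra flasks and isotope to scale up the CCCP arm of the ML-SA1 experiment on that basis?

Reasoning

The thing to settle is whether fewer GPN counts would predict fewer ML-SA1 counts, since one agent disrupts lysosomes and the other opens a channel. CCCP can activate TRPML1 through oxidative stress, so in an intact cell a smaller store might still give a larger agonist response. But that concerns how fast calcium leaves. You are running both challenges to exhaustion, so a more active channel should reach its plateau sooner without releasing more isotope than the vesicles contain. Extra channel activity during the treatment hour would, if anything, drain the pool beforehand.

Could the GPN drop itself mislead? CCCP dissipates lysosomal proton gradients, which could slow GPN accumulation or processing. Again, the exhausted endpoint makes a merely slower response a small concern. Mitochondrial calcium and calcium entry could confuse a cytosolic dye measurement, but isolated lysosomes in calcium-free buffer largely remove those contributions. LAMP1 matching deals reasonably with unequal recovery, and the blanks account for spontaneous leakage.

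That leaves the possibility that CCCP greatly increases the share of labelled vesicles that respond to ML-SA1. Offsetting a 40% loss would require that share to rise about 1.7-fold. With TRPML1 already overexpressed and only an hour of treatment, I think that is unlikely.

I therefore expect the ML-SA1 signal to fall too, with fair confidence in the direction and less in the size. If DMSO is only just quantifiable, 60% of that signal will probably be below your limit, and ML-SA1 is unlikely to release much more than GPN does.

So yes, if the pilot comes out as you suppose, order the extra flasks and isotope. About 1.7 times the material would only restore a marginal signal, so I would budget for roughly threefold. Scale the DMSO arm and blanks alongside it, keeping isotope specific activity unchanged, so that the preparations stay matched and both arms are comfortably measurable.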